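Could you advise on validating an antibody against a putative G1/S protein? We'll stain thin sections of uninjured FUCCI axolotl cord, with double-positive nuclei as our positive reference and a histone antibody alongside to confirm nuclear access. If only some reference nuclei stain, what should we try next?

Poor penetration is the usual suspect, but your histone stain will answer that. Look instead at the reference, which is defined by a single marker rule. Such rules can collect unrelated cells, whose properties are then attributed to the intended ones. CD4, used to pick out T cells, also marks many B cells in rat spleen.

Your reference may likewise include cells about to divide, making a good antibody look unreliable. Axolotl FUCCI can turn double-positive at G2/M as well as G1/S. Not every lab agrees, so test this before changing antibodies.

Give EdU for about twelve hours up to fixation, exceeding the roughly nine needed for G2 and mitosis. Lengthen the pulse if mitoses are unlabelled, and shorten it if many mVenus-only nuclei are labelled. Set aside EdU-positive double-positives as G2/M, and judge the antibody against the EdU-negative ones, which are at G1/S.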